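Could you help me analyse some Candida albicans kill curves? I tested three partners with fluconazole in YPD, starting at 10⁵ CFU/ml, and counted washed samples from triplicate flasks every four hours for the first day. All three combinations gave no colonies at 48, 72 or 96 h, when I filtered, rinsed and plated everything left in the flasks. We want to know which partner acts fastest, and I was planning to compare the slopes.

Go ahead with the slopes. They mislead when a steep early fall is followed by regrowth, but your later plates show no recovery with any partner. The three tie on lasting killing, so speed is a fair comparison.

For each flask, regress log₁₀(CFU/ml) on time over the declining, countable part of the curve. Do not enter blank plates as zeros. Report the mean loss in logs per hour with its confidence interval, noting any initial lag. Put the steepest decline first, provided the difference exceeds the variation between flasks.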